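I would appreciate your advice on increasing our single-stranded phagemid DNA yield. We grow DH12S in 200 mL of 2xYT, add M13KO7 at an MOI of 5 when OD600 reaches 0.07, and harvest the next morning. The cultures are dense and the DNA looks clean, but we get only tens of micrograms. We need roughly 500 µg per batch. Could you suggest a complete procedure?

The DNA you measure comes from particles secreted by infected cells. With this host and helper, the amount follows the number of cells initially infected, and overnight growth does not reliably multiply it. Infecting near OD600 0.6, where yield levels off, should give you several times more. Raising the MOI will not help, and expanding the culture after infection can abolish production.

The evidence covers one host, helper and backbone, and other labs have had mixed outcomes. Confirm it in small cultures by comparing both densities at one MOI, with and without dilution, using the assay in step 5.

1. Prepare two 2 L baffled flasks, each holding 200 mL of 2xYT with phagemid selection. Fuller flasks aerate poorly. Grow the cells at 37 °C and 225 rpm to OD600 0.6.
2. Add helper at an MOI of 3–5, calculating pfu as MOI × OD600 × 8 × 10⁸ × mL. At MOI 3, each flask takes about 3 × 10¹¹ pfu.
3. Incubate for 30 minutes at rest and 90 minutes with shaking.
4. Bring kanamycin to 75 µg/mL and shake overnight at the same volume.
5. Collect particles from 1 mL and digest them in 50 µL of TE containing 0.1% SDS and 100 µg of proteinase K at 42 °C for an hour. Look for a strong phagemid band on 0.7% agarose, possibly beneath a faint helper band.
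6. Clear and filter the remaining supernatant. Add 0.2 volumes of 30% PEG-8000 in 3 M NaCl, hold at 4 °C for at least an hour, and pellet.
7. Lyse in 2% SDS at 70 °C for 20 minutes, add plasmid-kit neutralization buffer, and clarify.
8. Purify by anion exchange, allowing one high-capacity midi column per flask after checking its rating. Silica or phenol-chloroform alone can leave poor template for second-strand synthesis.

Two good flasks should cover your target, with A260/A280 near 1.8.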